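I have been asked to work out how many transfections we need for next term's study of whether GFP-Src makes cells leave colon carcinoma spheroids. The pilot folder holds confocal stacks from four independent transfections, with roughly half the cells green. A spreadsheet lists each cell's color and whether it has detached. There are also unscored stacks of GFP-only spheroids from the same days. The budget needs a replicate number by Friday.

A replicate number depends on an effect and its variability, so I must first settle which effect. Green versus dark is already in the spreadsheet, but those dark cells share junctions and medium with Src cells. If Src mainly drives its neighbors out, that comparison would make it look protective. I could budget an entire study around the wrong sign.

So the GFP-only stacks need scoring first, once I have checked that spheroid size and transfection efficiency match. For each transfection I will calculate detached cells over counted cells, then subtract the GFP-only value from the Src value. I need this for all cells, for dark cells and for green cells. Differences will work even if nothing leaves the controls.

The all-cell difference is my primary outcome. Its standard deviation across transfections, together with the smallest change we care about, goes into a paired power calculation. Four transfections estimate that spread loosely, so I will try larger values too.

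I should also budget for mixing in labeled, never-transfected cells, since dark escapers might simply have lost the plasmid.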